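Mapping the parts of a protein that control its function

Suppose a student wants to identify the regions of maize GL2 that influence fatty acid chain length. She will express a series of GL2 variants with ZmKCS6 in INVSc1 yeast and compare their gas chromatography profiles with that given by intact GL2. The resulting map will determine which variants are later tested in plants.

Screen the variants with both genes under the GPD promoter on high-copy plasmids, growing this wild-type diploid in selective glucose medium at 30°C for 72 hours. Intact GL2 then enables 30:0 production, giving the variants an activity to lose. After a conventional 48-hour GAL1 induction in galactose, even intact GL2 only raises existing products up to 28:0, so the map would describe abundance and miss extension. Run empty-vector and single-gene controls alongside the GPD cultures, and choose for plant work the variants that still accumulate as protein but no longer support 30:0.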